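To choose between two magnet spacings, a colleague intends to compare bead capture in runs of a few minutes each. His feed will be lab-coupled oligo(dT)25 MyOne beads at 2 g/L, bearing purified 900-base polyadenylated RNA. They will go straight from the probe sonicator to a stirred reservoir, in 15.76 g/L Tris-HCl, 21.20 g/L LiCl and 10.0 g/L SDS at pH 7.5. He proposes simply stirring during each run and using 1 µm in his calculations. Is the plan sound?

The plan is sound. The nominal diameter becomes misleading when RNA-loaded beads are put in deionized water, where they grow into clumps of several micrometres within minutes despite agitation. It can also mislead when refrigerated or frozen stock is merely stirred back into suspension. In either case, easily captured clumps can make a magnet look better than it is.

His beads, however, will be freshly dispersed in high-salt lysis/binding buffer containing SDS. In that liquid, stirring keeps this combination of beads and purified RNA single during short runs at up to about 4 g/L. A few minutes at 2 g/L falls comfortably within those conditions, so he needs no further treatment during a run and no size correction.

He should hold flow, feed volume and stirring speed constant, clear the separator between runs and measure bead concentrations going in and coming out. Capture is one minus the outlet-to-inlet ratio. He can proceed as written, use 1 µm and choose the spacing that retains more.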